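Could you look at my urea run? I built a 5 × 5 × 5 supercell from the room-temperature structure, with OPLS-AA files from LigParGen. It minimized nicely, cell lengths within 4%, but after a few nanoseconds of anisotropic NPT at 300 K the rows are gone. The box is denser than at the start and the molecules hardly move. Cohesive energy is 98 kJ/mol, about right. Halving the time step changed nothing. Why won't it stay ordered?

My best bet is the LigParGen parameters. LigParGen calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type, so for urea they are effectively different force fields. The much stronger charges are probably pulling your crystal into an amorphous solid, hence the dense box and immobile molecules. Minimization only finds the nearest local minimum, and cohesive energy can match experiment even after collapse, so compare it only for an ordered crystal. Your time step test makes integration error unlikely.

I'd work through these in order, though the first will probably be enough:

1. Change the parameters. Compare your charges with tabulated OPLS-AA, especially the difference between O and N, then rerun from the experimental structure with the tabulated model. If the rows survive, the parameters were the culprit. GAFF-D3, Özpınar's reoptimized GAFF with the D3 charges, is also a good choice, while Duffy's urea-specific OPLS tends to distort the cell. Copy the whole model, including torsions, impropers, combination rules and 1-4 scaling, since charges may not be the only fault.

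2. Check the pressure coupling. Run 5 ns of NVT at the experimental cell. Losing order there clears the barostat, while survival with large, unequal average stresses suggests that the model wants another cell. If the stresses are modest, retry NPT with a 5 to 10 ps coupling time, compressibility near 1e-5 per bar and the box angles fixed.

3. Enlarge the box. Yours is only about 2.8 × 2.8 × 2.35 nm, which leaves little room for the cutoff and can make collective rearrangement easier. Use 8 × 8 × 10 cells with PME and the model's intended cutoff.

For production, combine the new parameters and larger box, warm from 50 to 300 K over 1 ns at fixed volume, then run 20 ns of NPT. Track the angle between each carbonyl bond and the c axis, since they should stay parallel or antiparallel and drift gives early warning. A somewhat high density is normal, provided the packing holds and a and b share the same mean. If both recommended models fail, recheck the symmetry expansion and atom order.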